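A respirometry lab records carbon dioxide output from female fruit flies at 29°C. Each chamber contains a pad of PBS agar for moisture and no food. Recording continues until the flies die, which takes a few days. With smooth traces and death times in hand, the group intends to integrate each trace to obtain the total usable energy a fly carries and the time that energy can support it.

Each trace ends when something kills the fly. With initial usable energy E and expenditure rate r(t), death at time T gives

E = ∫₀ᵀ r(t) dt + U,

where U is unspent fuel. The integral equals E only if U is zero. PBS can bring death forward, so both the integral and T can understate what reserves allow.

It follows that the pad should support life without feeding. Use the holidic diet's mineral base. Per litre, autoclave 20 g agar, cool to 60°C, and add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Separately add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, verifying these against the published recipe.

Allow up to about ten days, which also exposes late lipid changes. Run fly-free blanks, since bicarbonate releases carbon dioxide. Evidence is sparse, so compare PBS, water and acetate-free mineral pads, and estimate U from triglyceride and glycogen near death.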